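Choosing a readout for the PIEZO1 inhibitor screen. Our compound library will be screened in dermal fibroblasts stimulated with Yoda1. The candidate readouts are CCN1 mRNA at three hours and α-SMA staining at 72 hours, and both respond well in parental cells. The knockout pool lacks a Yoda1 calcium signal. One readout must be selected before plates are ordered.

1. Test both readouts in knockout and scrambled cells, with matched vehicle, in three independent experiments. Multi-day effects often vanish with PIEZO1, but calcium loss cannot guarantee it, and labs' results vary.
2. Divide each readout's knockout log fold change by its control log fold change, with uncertainty, because transcripts and proteins may retain different fractions.
3. Choose a strong response with a ratio near zero, or your hits may block some other Yoda1 action.
4. Require validated null clones before labelling leftovers off-target, because pools can harbour functional cells.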